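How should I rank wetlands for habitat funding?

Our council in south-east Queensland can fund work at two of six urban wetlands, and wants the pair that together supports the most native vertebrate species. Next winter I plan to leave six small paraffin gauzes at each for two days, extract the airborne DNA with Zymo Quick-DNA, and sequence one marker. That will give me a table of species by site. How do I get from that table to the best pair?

Count the distinct native species in each of the fifteen possible pairs and take the highest. First change your sampling, though, because missed species can change the winner.

Dry cotton with DNeasy Blood & Tissue finds about double the taxa of smaller, differently mounted paraffin gauze with Zymo, which is already paraffin's best kit. You need the kit as well as the cotton: with Zymo the lead almost vanishes, and MagMAX may identify no wildlife. This is known for two-day winter exposure in one Queensland urban wetland, so pilot the collectors side by side at yours.

1. Hang sterile 7.5 × 7.5 cm cotton gauzes on steel rings for two days. Use equal numbers per wetland, above twelve if possible, as richness is still climbing there.
2. Extract each whole with Blood & Tissue, lysing for an hour. Elute twice in 50 µL, with a five-minute incubation before the first spin.
3. Run Mamm02 with human blocker and V12S-U separately, for 40 cycles, pooling triplicates. One marker forfeits about a third of the combined taxa.

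Those timings and reaction settings are usable without being proven optimal, and some species will still escape detection.

Why cotton wins is unresolved. Paraffin could disrupt extraction or PCR, or the bigger gauze and its mount could catch more DNA. To check interference, dry equal small amounts of non-local vertebrate cells on three unexposed, equal-sized pieces of each gauze. Add unspiked blanks and a spike without gauze, extract with Blood & Tissue, and run spike-specific qPCR neat and at 1:10. A paraffin deficit exceeding replicate scatter indicates interference. If dilution shrinks it, suspect inhibition, and otherwise suspect extraction loss. Equal recovery leaves capture to be field-tested with matched areas and mounts.

None of those outcomes changes next winter's choice. Build your ranking on cotton with Blood & Tissue.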